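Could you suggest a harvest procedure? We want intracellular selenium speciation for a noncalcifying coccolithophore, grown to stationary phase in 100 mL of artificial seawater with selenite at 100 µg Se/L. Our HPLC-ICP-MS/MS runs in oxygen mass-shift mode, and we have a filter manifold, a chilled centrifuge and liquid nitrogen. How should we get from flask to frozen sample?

Most people would worry first about argon dimer interference, but your mass-shift mode deals with that.

I'd think about the moment you break the cells, when anything left outside becomes indistinguishable from what was taken up. Infection biologists face this when bacteria on a macrophage's surface survive the antibiotic intended to clear them, and get counted as swallowed.

Your leftovers are dissolved and surface-bound selenite. Just 10 µL of medium carries 1 ng of selenium, against perhaps 20–250 ng in your cells. Plain saline dilutes the liquid but leaves bound selenite, so you'd exaggerate the unconverted pool.

Use phosphate, which removes more while mostly sparing organic selenium, and skip the filters, which increase carryover. Pellet at 5,700 × g for 20 minutes at 4 °C. Wash three times in ice-cold 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5, spinning at 3,800 × g for 10 minutes, and freeze immediately. On your first batch, extract a portion after every wash and confirm that selenite stops declining without loss of organic peaks.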